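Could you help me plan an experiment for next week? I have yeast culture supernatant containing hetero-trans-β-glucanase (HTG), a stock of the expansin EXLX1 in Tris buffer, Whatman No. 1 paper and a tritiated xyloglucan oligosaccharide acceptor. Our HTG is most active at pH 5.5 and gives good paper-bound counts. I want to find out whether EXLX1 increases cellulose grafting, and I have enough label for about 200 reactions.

Most people would start with a plus-and-minus expansin comparison at pH 5.5. That can miss the effect entirely, because stimulation can disappear at HTG's optimum while being strong near 4.5 and moderate at 6–6.8. Build pH into your first run.

1. Use pH 4.5, 5.5, 6.0 and 6.8, each with and without EXLX1, at least in triplicate. Include inactivated-enzyme blanks. Check the actual pH in scaled-up mock mixtures, since your Tris may shift it.
2. Run this layout on untreated paper and on paper pretreated with 6 M NaOH and washed. HTG is much more active on the latter.
3. Soak 20 mg of paper with 20 µL containing 0.4 µg EXLX1, or matched buffer. Add 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA).
4. Incubate at 22°C. Choose the enzyme dose and duration from a pilot time course extending to 24 hours, so that incorporation is linear at every pH.
5. Stop with formic acid. Strip noncovalently bound label in 6 M NaOH for 12 hours at 20°C, then one hour at 100°C, using alkali-resistant vessels and face protection. Rinse overnight in running water, dry and count.
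6. Subtract the blanks. For each pH, report the ratio and the difference of rates with and without EXLX1, because a weak baseline exaggerates ratios.

Then check specificity at a pH that responds. Stimulation should increase across 0, 0.4 and 0.8 µg EXLX1, and EXLX1 alone should make no product. The gain should survive 16.7 mg/mL BSA, arguing against mere blocking of enzyme adsorption. If it reflects cellulose accessibility, it should disappear when soluble xyloglucan or mixed-linkage glucan replaces paper.

The expected pattern rests on limited in-vitro evidence with unpurified proteins. Let your own scan determine the best pH and the size of the gain, and draw no conclusions about living walls.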